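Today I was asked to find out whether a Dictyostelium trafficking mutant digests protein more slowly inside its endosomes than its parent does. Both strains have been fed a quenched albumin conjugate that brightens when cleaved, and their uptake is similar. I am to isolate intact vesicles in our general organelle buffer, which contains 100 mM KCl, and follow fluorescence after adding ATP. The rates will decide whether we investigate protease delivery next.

These proteases need an acidic lumen, so my rates depend on preserving it. Monovalent ions beyond about 25 mM can leave these vesicles aggregated and less acidic, which could slow both strains and hide a difference. I cannot trust ATP to repair that afterward.

I will drop the KCl and use 210 mM sucrose for osmotic support throughout, with little salt and 20 mM HEPES titrated to pH 7.3 with Tris. Because experience varies between labs, I will first check acidity and aggregation in each buffer using FITC-dextran-loaded vesicles.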